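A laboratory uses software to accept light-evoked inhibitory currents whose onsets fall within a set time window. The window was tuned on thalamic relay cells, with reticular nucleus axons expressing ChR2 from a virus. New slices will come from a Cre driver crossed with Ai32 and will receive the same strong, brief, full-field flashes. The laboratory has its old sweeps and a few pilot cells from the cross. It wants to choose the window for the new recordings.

The window needs a center and a width, and these follow from different parts of the response.

For one cell, write the onset on sweep i as

Lᵢ = a + p + eᵢ.

Here, a is the average time needed to bring axons to threshold, p is the average conduction and transmission time, and eᵢ is a fluctuation with mean zero and standard deviation s. The mean onset is a + p, and the jitter is s.

Suppose that lower reporter expression lengthens charging by c. With strong light, axons should still fire reliably, and summation across them smooths individual fluctuations. The onset becomes

Lᵢ′ = a + c + p + eᵢ.

Subtracting the new mean leaves eᵢ, exactly as before. The center therefore moves by c while the jitter remains s. Stretching the window in proportion to latency would admit extra spontaneous events, and leaving it in place could reject real responses.

To apply this result:

1. Confirm that flash duration, power, interval, temperature and blockers match across datasets.
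2. Mark onsets by hand on individual pilot sweeps, measuring from flash onset without the old window. Averaged traces cannot supply s.
3. Plot onset against sweep number to detect drift, then calculate each cell's mean and standard deviation.
4. Estimate c as the average reporter cell mean minus the average viral cell mean. Compare means and jitters separately with Mann–Whitney tests and confidence intervals.
5. Move the old window [t₁, t₂] to [t₁ + c, t₂ + c], initially keeping its width. Check that it covers the pilot cells, since differences among cell means are separate from jitter.
6. Store latencies separately for each route.

Unchanged fluctuation is an assumption with support from only one pathway. If the pilot shows failures or broader scatter, vary light power and consider indirect inputs before widening the window.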